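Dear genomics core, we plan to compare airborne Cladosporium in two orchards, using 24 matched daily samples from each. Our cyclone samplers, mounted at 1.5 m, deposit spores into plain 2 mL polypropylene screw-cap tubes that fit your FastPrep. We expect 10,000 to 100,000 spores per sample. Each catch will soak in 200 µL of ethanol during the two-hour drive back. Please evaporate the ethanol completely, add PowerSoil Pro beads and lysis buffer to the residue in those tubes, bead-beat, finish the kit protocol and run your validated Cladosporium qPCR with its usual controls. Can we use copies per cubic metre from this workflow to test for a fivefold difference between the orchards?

The step we are trusting most is that spores dried in a tube remain available for extraction. Suppose they do not. Ethanol wets polypropylene well, so evaporation could leave a film of spores up the wall, and a dustier orchard might give a residue that lifts more easily. We could then mistake a recovery difference for an abundance difference, with normal qPCR controls throughout.

For that to happen, though, the film would have to escape lysis. We are adding beads and buffer to the very tube that holds it, and the FastPrep drives both across the whole interior. There is no transfer of intact spores in which to lose the catch. Any DNA that leaks during the drive also stays, because we evaporate the ethanol instead of pouring it off. Adsorption to polypropylene in lysis buffer is a poor candidate for anything approaching a fivefold bias.

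We also have plenty of material. Even at 10% recovery, with a fiftieth of the eluate in each reaction, 10,000 spores give about 20 genome equivalents, and many more copies if the target is ribosomal. Complete drying removes the ethanol, while orchard dust and pollen are well within what a soil kit is designed to clean up.

Daily counts will swing with the weather, but matching days removes much of the shared variation. If the daily ratios scatter threefold as one standard deviation, 24 pairs give a 95% interval of about 1.6-fold either way. Correlation between successive days would widen that, yet halving our effective sample size still leaves it near twofold.

Yes, we can run this workflow as written and compare log copies per cubic metre, paired by day. We can be quite confident that it will resolve a fivefold difference between these two orchards.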